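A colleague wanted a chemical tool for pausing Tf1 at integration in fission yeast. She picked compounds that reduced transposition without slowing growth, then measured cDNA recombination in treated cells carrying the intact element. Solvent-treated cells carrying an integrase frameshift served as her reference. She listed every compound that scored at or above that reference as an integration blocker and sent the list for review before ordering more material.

The list could credit compounds with blocking integration when they actually reduce cDNA supply. A treatment that stops only integration leaves integrase present, and that protein promotes recombination without catalysis. Such cells should keep about two-thirds of normal recombination. The frameshift keeps under half, so a compound that ties with it leaves a shortfall of about a third.

Before ordering, she should repeat the liquid assay with several active-site mutants confirmed to have normal protein and no integration, using equal solvent throughout. She should express recombinants per viable cell relative to solvent-treated wild type, average the catalytic mutants to get B, and divide each treatment's value R by B. Compounds should advance only if R clears a cutoff just below B, chosen from allele and replicate variation.

She should also drop treatments that cut Gag or integrase by half or more and check cDNA by blot. Compounds can affect recombination itself, so the ratio is a rough guide, and passing does not identify a compound's target.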